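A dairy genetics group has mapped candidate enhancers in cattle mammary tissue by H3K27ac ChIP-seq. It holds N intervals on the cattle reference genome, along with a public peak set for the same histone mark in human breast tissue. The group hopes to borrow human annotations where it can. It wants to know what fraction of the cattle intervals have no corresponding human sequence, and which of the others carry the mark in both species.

Consider how an interval comes to be unmapped. An aligner finds anchoring matches, extends them, and filters the results. An interval drops out either because it has no recognizable counterpart or because those particular rules missed it. Failures in liftOver are the sum of both groups, so they overestimate the first. Lowering the threshold cannot separate them, because "Deleted" means the chains hold nothing there.

A pipeline with different rules misses a partly different set. Let A and B count the intervals that each source places, and let C count those placed by both. Adding A and B counts the shared intervals twice, so the union holds A + B − C, and

non-alignable fraction = 1 − (A + B − C)/N.

This is smaller than the single-source figure, 1 − A/N, by (B − C)/N. The difference can be large even when A equals B, so matching rates are no reassurance. The procedure follows.

1. Obtain cattle-to-human chains and an independent multispecies alignment, such as Ensembl EPO. One derived from the same chains would inherit their omissions. Convert coordinates to matching assemblies.
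2. Find A by running liftOver with minMatch at 0.1.
3. Find B by querying all intervals against the multispecies alignment, requiring at least one base paired with a human base.
4. Tabulate both, each alone, and neither, then apply the formula. Report the last group as not alignable by either method.
5. Call placed intervals conserved where they overlap a human peak, keeping unmarked ones separate from non-alignable ones.
6. Since false alignments accumulate too, check that shared placements agree, inspect flanking gene order for some rescues, and repeat downstream comparisons requiring more aligned bases.

The fraction could fall by roughly half. Support for that size is thin and does not come from cattle, so measure B and C directly.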